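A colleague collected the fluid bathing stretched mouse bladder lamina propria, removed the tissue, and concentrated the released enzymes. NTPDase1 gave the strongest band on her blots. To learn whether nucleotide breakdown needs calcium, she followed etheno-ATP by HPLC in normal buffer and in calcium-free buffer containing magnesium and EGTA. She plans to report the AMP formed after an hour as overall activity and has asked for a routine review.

AMP alone could miss the effect. Although NTPDase1 accepts either ion, EGTA with magnesium can speed this mixture's ATP hydrolysis while blocking ADP hydrolysis. ADP accumulates, yet AMP may form normally, possibly straight from ATP.

She should run 2 µM etheno-ATP and 2 µM etheno-ADP separately in both buffers, using identically washed enzyme and enzyme-free blanks. Sampling every two minutes for ten minutes, then periodically to an hour, will let her compare each substrate's declining share of total etheno-purines. Findings differ between laboratories, so those curves must settle each step's direction.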